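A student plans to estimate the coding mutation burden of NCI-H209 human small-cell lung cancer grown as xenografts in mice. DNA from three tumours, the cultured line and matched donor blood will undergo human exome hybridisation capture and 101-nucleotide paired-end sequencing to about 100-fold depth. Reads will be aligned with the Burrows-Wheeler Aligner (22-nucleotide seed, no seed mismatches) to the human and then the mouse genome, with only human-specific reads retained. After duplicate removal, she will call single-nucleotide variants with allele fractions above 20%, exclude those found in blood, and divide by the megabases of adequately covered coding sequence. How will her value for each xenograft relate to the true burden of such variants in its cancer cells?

The obvious expectation is that each xenograft will give a value close to the true burden. At about 100-fold depth, variants well above a 20% allele fraction are readily detected, the blood sample removes inherited variants, and dividing by adequately covered sequence allows for regions that were poorly sampled.

What could undo this is the mouse stroma and blood in each tumour. Mouse exons resemble human exons closely enough for some to be captured and aligned to the human genome. Species differences would then look like mutations, and subtracting the donor's blood variants would not remove them.

To cause a false call, however, a mouse read must align to the human genome yet fail to align to its own. A mouse read similar enough to pass the human alignment will almost always match mouse at least as well, so it will be discarded. A sequencing error in the seed usually spoils both alignments. Strain differences or gaps in the mouse reference could let reads through at occasional sites, but these reads would still have to exceed 20% of local coverage. That is a high bar when such xenografts typically consist mostly of human cells and capture favours human DNA. A few stray calls would make little difference against the roughly hundreds of coding mutations expected in a smoking-associated cancer.

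The filter also discards some human reads from highly conserved exons. Provided she measures coverage on the retained reads, those regions drop out of both the mutation count and the denominator.

The straightforward expectation therefore holds. Each xenograft's value should approximate the true number of coding variants per megabase above her threshold, without meaningful inflation from mouse DNA. The three tumours should also lie close to one another and to the cultured line, with small differences from sampling and from subclones near the cutoff.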